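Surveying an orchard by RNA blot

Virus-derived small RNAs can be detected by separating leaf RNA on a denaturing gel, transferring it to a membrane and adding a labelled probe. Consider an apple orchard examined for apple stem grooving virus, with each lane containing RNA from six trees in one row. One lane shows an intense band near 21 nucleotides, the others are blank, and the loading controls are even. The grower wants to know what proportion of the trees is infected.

A blank lane may represent six infected trees. Blots, like small RNA sequencing, measure a product whose yield varies enormously with virus abundance and host silencing. Showing that the intense band survives sixfold dilution therefore sets no detection limit for other rows.

Retain each tree's extract and test every pool by RT-PCR, including those with blank lanes. Use positive and negative controls and confirm products by sequencing. Then assay each tree in the pools that amplify, and report positives over trees tested, with a binomial interval. Without these tests, the number infected remains unknown.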